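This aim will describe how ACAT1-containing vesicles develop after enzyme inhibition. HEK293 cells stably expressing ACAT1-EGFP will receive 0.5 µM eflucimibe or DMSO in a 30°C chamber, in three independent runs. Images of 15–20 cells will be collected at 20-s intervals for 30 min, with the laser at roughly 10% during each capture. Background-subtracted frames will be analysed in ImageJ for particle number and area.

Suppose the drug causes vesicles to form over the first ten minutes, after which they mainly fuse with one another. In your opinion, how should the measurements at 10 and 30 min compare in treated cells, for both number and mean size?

If I picture myself as one of these cells, I settle at 30°C, where my membrane traffic is slower but still working. The drug arrives, and over ten minutes my ACAT1 gathers into vesicles. After that, few new ones appear, and each fusion turns two objects into one larger one.

Meanwhile, I am illuminated every 20 seconds, about 90 times in all. Could that injure me enough to make vesicles of its own? It would have to generate them about as fast as fusion removes them to erase the trend. Brief, low-power EGFP imaging for half an hour is usually well tolerated, and although 10% is not an absolute dose, my DMSO neighbours get the same light and would reveal such damage. I expect it to be minor.

My EGFP also bleaches a little, which could shrink thresholded outlines or hide dim vesicles. It would take substantial fading to cancel the growth, however, and fused vesicles are brighter and easier to detect. At 30 minutes I should still be a living, inhibited cell showing the process of interest.

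So I expect fewer vesicles with a larger mean area at 30 minutes than at 10. As a rough guide, if the number halves, mean projected area should rise about 1.6-fold if volume is conserved, or twofold if membrane area is conserved, with smaller measured gains near the resolution limit. DMSO cells should show few particles throughout.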